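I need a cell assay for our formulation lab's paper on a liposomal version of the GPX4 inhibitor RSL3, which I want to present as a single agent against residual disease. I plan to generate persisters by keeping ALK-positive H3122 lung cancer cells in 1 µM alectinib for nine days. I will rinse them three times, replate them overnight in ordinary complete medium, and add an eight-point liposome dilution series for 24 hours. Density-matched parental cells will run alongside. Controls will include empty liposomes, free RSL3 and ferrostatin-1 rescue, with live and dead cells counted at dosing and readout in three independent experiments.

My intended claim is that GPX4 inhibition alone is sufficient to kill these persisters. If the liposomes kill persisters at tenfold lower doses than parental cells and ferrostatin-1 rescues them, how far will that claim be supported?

The cells will have spent nine days in 1 µM alectinib, tens of times what it takes to inhibit their growth. Three rinses will clear the medium, but alectinib is a greasy weak base that I would expect to accumulate in membranes and acidic compartments. That store travels with the cells into the new plate, where it can seep back into the cytosol and medium. Even a small retained fraction might keep ALK suppressed when the liposomes go on.

That matters for the word "alone". Continuing ALK inhibition could weaken antioxidant defences, so the persisters would effectively receive a combination while the parental cells receive one drug. I could get a tenfold window and full ferrostatin-1 rescue either way, since rescue shows that death depends on lipid peroxidation without showing what made the cells vulnerable. Free RSL3 shares the same ambiguity.

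The other worries are better covered. Liposomal lipid could enter cell membranes and feed peroxidation, but inert empty liposomes and similar selectivity with free RSL3 would largely dismiss that. Density matching handles protection by crowding, and counts at dosing and readout separate killing from arrest. Some persisters may revert overnight, but that should narrow the window and so would not explain a positive result. RSL3 also hits other selenoproteins, so GPX4 remains the likely target without being proven.

Simply lengthening the washout would not settle things, because drug and persister state could fade together. I think carryover is a real risk, though I cannot tell its size from this design. As planned, the result would support selective ferroptosis in cells recently withdrawn from alectinib, which falls short of sufficiency.

I will keep the assay and add two checks. At dosing, I will measure alectinib in cells and medium from sister wells by mass spectrometry, with phospho-ALK to show whether any residue is active. I will also give parental cells a brief alectinib pulse, long enough to load them, followed by the same rinses, replating and titration. If residual drug is negligible, ALK signalling has returned and the pulsed cells stay resistant, I can claim single-agent killing with reasonable confidence. Otherwise I will describe it as killing after alectinib pretreatment.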